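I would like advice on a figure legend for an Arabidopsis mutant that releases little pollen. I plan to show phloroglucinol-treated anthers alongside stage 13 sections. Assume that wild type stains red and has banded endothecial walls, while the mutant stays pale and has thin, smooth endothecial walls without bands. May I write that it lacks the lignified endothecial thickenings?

Yes. Pale staining misleads when a lignified wall is still present but reacts poorly, as in cand1-3, whose anthers retain lignin autofluorescence and open normally. In the sections you describe, the secondary wall bands themselves are absent. Those bands carry the endothecium's lignin, so the anatomy independently supports the ordinary reading of the stain.

Photograph both genotypes at the same stage and magnification, mark the wild-type bands with arrows, and put the stained anthers next to them. Then state in the legend that the mutant lacks lignified secondary thickenings in its endothecium.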